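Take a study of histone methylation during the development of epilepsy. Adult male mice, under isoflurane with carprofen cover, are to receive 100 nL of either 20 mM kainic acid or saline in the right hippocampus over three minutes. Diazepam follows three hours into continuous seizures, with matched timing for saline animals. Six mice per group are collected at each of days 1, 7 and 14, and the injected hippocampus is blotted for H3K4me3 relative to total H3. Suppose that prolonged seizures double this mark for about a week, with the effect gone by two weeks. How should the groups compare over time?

We would expect H3K4me3, relative to total H3, to be about twice as high in kainate mice as in saline mice on day 1, still close to that on day 7, and similar in the two groups by day 14. Dividing by total H3 means that we are comparing methylation per unit of histone, regardless of how much material reaches each lane.

We might wonder whether the procedure could produce this pattern by itself. Anaesthesia, drilling and a needle track all disturb the brain, and the resulting inflammation could alter H3K4me3, or the enzymes that deposit it, for several days before subsiding. If we were comparing injected mice with untouched ones, that recovery could look much like a transient response to seizures.

For surgery to create a difference here, however, it would have to differ between the groups. Our saline mice receive the same isoflurane, carprofen, craniotomy, needle and injection volume, have diazepam at a matched time, and are collected on the same days. Any surgical effect is therefore present on both sides of each comparison. To hide the seizure effect instead, it would have to push the mark near its ceiling across much of the hippocampus, which is implausible for one narrow track and 100 nL of fluid. At most, we might see a modest drift in the saline values over time, and comparing each kainate group with its own day's controls takes account of that.

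The expected time course stands. We should see kainate-to-saline ratios of roughly 2 on day 1, roughly 2 or just beginning to fall on day 7, and roughly 1 on day 14. Six mice per group should resolve a doubling with ordinary blot variability, and the transient rise should appear as a treatment-by-day interaction.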